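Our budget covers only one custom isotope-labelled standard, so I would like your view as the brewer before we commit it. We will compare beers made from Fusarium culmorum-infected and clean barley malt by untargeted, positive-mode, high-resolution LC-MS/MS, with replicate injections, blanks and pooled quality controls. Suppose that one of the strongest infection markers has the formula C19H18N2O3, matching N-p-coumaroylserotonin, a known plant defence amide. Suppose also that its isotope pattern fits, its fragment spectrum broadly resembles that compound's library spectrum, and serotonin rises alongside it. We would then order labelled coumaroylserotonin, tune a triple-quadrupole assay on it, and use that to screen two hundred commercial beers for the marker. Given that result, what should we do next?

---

An accurate mass and isotope pattern would give you the formula, and an error of a few parts per million leaves little doubt about that. However, every isomer has exactly the same mass and essentially the same pattern, so neither measurement tells you how the atoms are connected.

Here the alternatives are biologically plausible. Barley makes amides from several cinnamic acids and indole amines. Coumaroylserotonin amounts to cinnamoyltryptamine plus two oxygens, one on each half. Put both on the acid half and you have caffeoyltryptamine, while putting both on the amine half gives oxidized cinnamoyltryptamines. Rising serotonin hardly separates these, because infection stimulates tryptophan metabolism broadly and could raise them all together.

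The fragments could discriminate, but broad resemblance is too weak, since related amides share small aromatic and indole ions. Coumaroylserotonin, at m/z 323.14, should give a coumaroyl ion at 147.04 and a serotonin-derived ion at 160.08. Moving one oxygen shifts the acyl ion by sixteen, to 163.04 for caffeoyl or 131.05 for cinnamoyl. Even the right ions would leave the hydroxyl positions and double-bond geometry open. Carryover and drift worry me much less, as your blanks and pooled controls should expose them.

A wrong assignment would be costly. An assay tuned on the labelled compound could perform beautifully while watching the wrong transitions or retention time, giving you two hundred misleading results and no money for another standard. Unlabelled coumaroylserotonin is commercially available, typically for a small fraction of the price of custom synthesis, and testing it takes about a day.

I would therefore hold the order and treat the name as provisional, since an isomer is a substantial risk, though I cannot say it is the likelier outcome. Run the unlabelled compound alone and spiked into your infected-malt beer extract, requiring a single coeluting peak and matching fragment ratios at identical collision energies. If it passes, order the label. If it fails, establish the marker's structure before spending that money.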